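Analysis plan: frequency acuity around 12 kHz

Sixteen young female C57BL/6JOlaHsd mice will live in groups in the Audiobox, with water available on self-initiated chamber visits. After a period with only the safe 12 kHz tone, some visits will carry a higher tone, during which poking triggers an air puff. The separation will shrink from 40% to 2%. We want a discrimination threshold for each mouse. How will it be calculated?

Thresholds in this task depend on the treatment of very brief visits. We expect about a third of safe visits to lack a poke even before punishment, and most of those to be very short. Many are probably unrelated to drinking. Simply scoring them all as false alarms produces a lower d′ and a higher threshold than excluding brief visits, so we will proceed as follows.

1. We will plot durations from the safe-only period, separating visits with and without pokes, and look for a narrow early peak of pokeless visits. If brief visits are essentially absent, the complete record alone will be analysed.

2. If the peak is present, its position will set the cutoff, for example 3 s for a peak at 3 s. This value will be fixed before any d′ is calculated.

3. We will keep one complete dataset and create another that excludes every visit at or below the cutoff, without regard to tone or response.

4. For each mouse and separation, H will be the pokeless proportion of punished-tone visits and F the pokeless proportion of safe visits. We will compute d′ = z(H) − z(F), where z is the standard normal quantile. Exclusion should reduce F much more than H, although longer pokeless visits will remain.

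5. Threshold will be the interpolated separation at which d′ equals 1. We will repeat the calculation at neighbouring cutoffs.

6. Each animal's brief pokeless share, per tone and separation, will be compared with its safe-only baseline. Constancy will support filtering. A punished-tone excess will suggest removal of real hits. A safe-tone rise will suggest removal of real false alarms, which can inflate d′ and mask generalised avoidance.

Because some rapid exits are probably responses to the tone, neither estimate will be presumed more accurate. The results table will give both sets of d′ values and thresholds, with the percentage excluded for each tone.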